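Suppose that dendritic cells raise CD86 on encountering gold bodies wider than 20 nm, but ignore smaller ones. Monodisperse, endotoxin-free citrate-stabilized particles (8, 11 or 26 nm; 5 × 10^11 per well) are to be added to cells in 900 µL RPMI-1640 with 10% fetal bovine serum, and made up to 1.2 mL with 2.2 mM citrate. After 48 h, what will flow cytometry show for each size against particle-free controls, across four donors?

Let's imagine that we get a misleading result, with the 11 nm particles raising CD86 while the particle-free controls look perfect. Working backwards, the step those controls cannot see is the gold entering the medium. Salt screens the charge that keeps citrate particles apart, and a clump of just a few 8 or 11 nm cores would exceed our 20 nm threshold. We would then be testing a different size from the one on the label.

How likely is that here? In protein-free RPMI it would be very likely, but our particles enter medium that already contains 10% serum, so we have a race between coating and collision. The gold is at roughly 0.7 nM, while albumin is at a few tens of micromolar, giving tens of thousands of protein molecules per particle. As a rough estimate, a particle meets another particle every few tenths of a second, but meets proteins many thousands of times in that interval. Coating should win comfortably, and the protein layer then keeps the cores apart. To change our answer, enough gold would have to escape coating to give a stimulating dose of clumps, and occasional doublets are unlikely to do that.

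Could the coat itself carry an 11 nm particle over the threshold? Its hydrodynamic diameter might approach or pass 20 nm, but our supposed rule concerns the gold body, and adsorbed protein doesn't enlarge that.

We should therefore see CD86 raised with the 26 nm particles, and at about control levels with the 8 and 11 nm particles. Baselines and the size of the rise will differ among the four donors, but the pattern should hold within each. Adding the gold straight into complete medium with prompt mixing, as planned, should preserve the size distinction.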